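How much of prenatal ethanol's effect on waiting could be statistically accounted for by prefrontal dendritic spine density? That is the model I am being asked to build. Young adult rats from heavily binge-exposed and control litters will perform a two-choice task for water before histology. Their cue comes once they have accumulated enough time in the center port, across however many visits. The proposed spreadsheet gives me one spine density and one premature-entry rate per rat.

In this sort of task, the exposure difference lies in leaving the center and coming back before the cue. Exposed rats, in one strain at any rate, do that around a third to a half more often at holds above 4 s, while premature entries are not clearly elevated. With the proposed spreadsheet, I could be asking spine density to explain an effect that my outcome fails to capture.

I therefore need the port timestamps first. After removing correction trials, I will count pre-cue departures that end in a return without a reward-port entry and divide by trials. That column will be headed "hold breaks," because impulsivity is only one possible reading, and an anatomical correlate would not confirm it.

Entries remain a main outcome too, with identical outlier handling. For each measure, I will estimate the exposure effect with sex and litter included, then examine how it changes when spine density is added. I will request the raw files today and build the model around both columns.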